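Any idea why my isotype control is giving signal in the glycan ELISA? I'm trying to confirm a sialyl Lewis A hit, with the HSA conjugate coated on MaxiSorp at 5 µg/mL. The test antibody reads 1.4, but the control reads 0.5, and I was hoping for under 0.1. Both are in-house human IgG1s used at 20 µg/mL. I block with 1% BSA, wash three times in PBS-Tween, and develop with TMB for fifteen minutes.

My best bet is that 20 µg/mL is simply too much, since many human IgG1s stick at that level. Titrate both antibodies threefold from 20 down to about 0.01 µg/mL. A real hit should persist after the control reaches baseline, often around 1 to 2 µg/mL.

Run both on conjugate, plain HSA and block-only wells, and include wells without primary. The pattern will separate the causes, likeliest first:

1. If the control binds everywhere, it is sticking nonspecifically. Block with 3% IgG-free BSA, dilute antibodies in blocker with 0.05% Tween, and wash five times. Try casein if that fails.
2. If it stays sticky at low concentrations, suspect the prep. Spin at 15,000 g for ten minutes, check SEC for aggregates, and compare a commercial IgG1. Acid elution or freezing in plain PBS can make IgG sticky even when SEC looks clean, so also try a gently eluted, never-frozen prep.
3. If wells without primary are high, dilute the secondary further or use a cross-adsorbed anti-human Fc.
4. If it binds only coated wells, suspect the carrier or linker. Coat at 1 to 2 µg/mL, or switch to a biotinylated polyacrylamide conjugate on streptavidin.

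Shortening the TMB step lowers both readings without doing much for the ratio.

To confirm the hit, show that binding disappears after sialidase treatment of the coated wells and is absent on Lewis A-HSA with the same linker. A CA19-9 antibody, with its matching secondary, makes a good positive control.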